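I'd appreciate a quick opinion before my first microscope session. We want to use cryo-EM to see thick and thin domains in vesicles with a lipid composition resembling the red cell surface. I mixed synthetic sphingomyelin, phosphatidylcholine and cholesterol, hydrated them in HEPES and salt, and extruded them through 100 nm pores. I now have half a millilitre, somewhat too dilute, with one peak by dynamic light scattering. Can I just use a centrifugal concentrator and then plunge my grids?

Yes, go ahead. Direct freezing becomes risky when vesicles are isolated from cells on affinity resin. Small cellular leftovers and the releasing protease probably cloud those images, and the remedy is to freeze the void fraction from a size-exclusion column. Your mixture contains only synthetic lipids and buffer, so there is no such carryover to remove.

Concentrate gently, put 2.5 µl on a glow-discharged holey carbon grid, blot and plunge into liquid ethane. Try several blot times, then collect where the ice is thin and the vesicles remain round.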